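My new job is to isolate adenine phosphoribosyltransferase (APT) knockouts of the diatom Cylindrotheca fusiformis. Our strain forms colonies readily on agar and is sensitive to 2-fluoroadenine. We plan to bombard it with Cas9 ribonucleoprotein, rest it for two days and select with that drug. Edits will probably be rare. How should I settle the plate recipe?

The usual fear, that a diatom won't plate, doesn't apply to this strain.

I'm tempted to design the medium from metabolism and try it on the parent. But neither exercise involves the freshly edited cells I need, so both can favour a recipe that loses them. Here both might tell me to leave out adenine, and any mutants lost that way would pass for failed bombardment.

That reasoning does fail in Phaeodactylum. Adding 5 µg/ml adenine to 10 µM 2-fluoroadenine substantially improves its knockout recovery without spoiling selection, although the supplement hurts wild-type cells and knockouts lack the enzyme to salvage it. With the mechanism unknown, I can only suspect a benefit in Cylindrotheca.

I'll therefore fix a drug dose that kills our parent, then divide one bombardment equally between plates with no adenine and with 5 µg/ml. Guide-free controls go on both. I'll adopt whichever recipe gives more genotyped knockouts per cell plated while keeping its control clear.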